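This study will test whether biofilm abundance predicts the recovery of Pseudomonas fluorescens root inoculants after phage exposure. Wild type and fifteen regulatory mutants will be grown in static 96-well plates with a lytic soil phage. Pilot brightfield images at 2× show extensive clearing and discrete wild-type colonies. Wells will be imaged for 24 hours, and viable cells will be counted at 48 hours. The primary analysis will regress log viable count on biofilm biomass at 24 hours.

Dark objects in lysed cultures can arise in two ways. Cells may build colonies with matrix, or matrix-deficient cells may be drawn into large aggregates without it. Counting both would assign high biomass to the poorest producers and could flatten or invert the regression. The predictor will therefore be calibrated before any model is fitted.

**The decisive control will be an infected matrix-null strain.** Each plate will carry it throughout, with matching uninfected wells. It will lack essential synthesis genes for all redundant matrices, since regulatory mutants cannot define zero. Evidence for this aggregation comes from a single host and phage pairing, so size exclusion will be adopted only if this control shows a need.

Images will be inverted, locally contrast-normalized, Gaussian-blurred and cut at a common threshold, and masks will be median-filtered. Component areas from infected null wells will be compared with those of wild-type biofilms at successive times. A maximum area that excludes aggregates and preserves mature colonies will be chosen without reference to viable counts and applied to all wells. Biomass will equal the inverted intensity summed over retained pixels. Aggregate signal will be reported as a separate variable.

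Settings will be finalized only when validation wells show negligible biomass for the infected null and retention of both merged wild-type and small mutant colonies. Matrix staining of parallel plates must support the strain order, as the filter alone cannot establish a deficiency. The regression will then be run and repeated at somewhat higher and lower area limits.

If films become confluent or the size distributions overlap, matrix labeling will supply the predictor. If authentic communities are very large, local normalization will also be omitted. In that case, a Gaussian mixture will be fitted to pixel intensities, its lowest component mean subtracted and a fixed threshold applied.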